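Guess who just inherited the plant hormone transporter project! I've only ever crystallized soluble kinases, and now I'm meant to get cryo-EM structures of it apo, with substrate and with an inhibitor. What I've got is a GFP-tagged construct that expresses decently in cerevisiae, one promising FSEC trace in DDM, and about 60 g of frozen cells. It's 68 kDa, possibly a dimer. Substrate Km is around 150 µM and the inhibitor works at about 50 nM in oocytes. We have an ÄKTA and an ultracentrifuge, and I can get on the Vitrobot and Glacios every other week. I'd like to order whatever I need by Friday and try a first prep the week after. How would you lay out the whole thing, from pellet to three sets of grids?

I'd purify apo protein from 20 g of cells and split it three ways. Order DDM, LMNG, CHS, GFP nanobody resin, your tag's protease, protease inhibitors, glass beads, both ligands, a Superose 6 Increase, 50 kDa concentrators and gold R1.2/1.3 grids.

- Bead-beat cold, clear debris and pellet membranes at 150,000 g for an hour.
- Solubilize for an hour in 1% DDM, 0.1% CHS, 150 mM NaCl and 50 mM HEPES pH 7.5, then respin.
- Bind, wash into 0.01% LMNG, cleave overnight and gel-filter in 0.002%, keeping CHS at one tenth.
- Freeze fresh at 3 to 5 mg/mL, apo or after an hour on ice with 5 mM pH-adjusted substrate or two hours with 150 µM inhibitor, solubility permitting. Even tight inhibitors can be missing if added only during extraction. Retention varies, so check the pocket against your apo map.

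Screen inhibitor grids first, as that state is probably steadiest. If particles won't align, try nanodiscs, then a nanobody or Fab.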